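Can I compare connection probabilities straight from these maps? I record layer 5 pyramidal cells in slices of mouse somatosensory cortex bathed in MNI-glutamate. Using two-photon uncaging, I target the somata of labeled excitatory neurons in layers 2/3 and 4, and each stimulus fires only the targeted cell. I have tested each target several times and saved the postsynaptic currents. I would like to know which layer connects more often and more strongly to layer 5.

The usual approach is to stimulate, count the EPSCs and read them as connectivity, and its flaw appears when the stimulus also fires inhibitory cells. A one-photon UV flash excites a whole cluster of neurons. Parvalbumin (PV) interneurons in that cluster fire first and appear to stop some excitatory neighbors from spiking, so the map reads low by an amount that varies with layer. Such experiments call for briefly silencing PV cells with halorhodopsin around each flash.

Your stimulus, however, fires only the targeted excitatory cell. There is no accompanying volley of PV spikes to block it, so you can go ahead with the standard analysis.

1. Keep recordings with stable access resistance, and use the same holding potential throughout, near chloride reversal.
2. Set the response window from the spike times of your targeted cells, allowing for synaptic delay. Two-photon stimulation has its own timing, so do not borrow a window from UV mapping.
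3. Exclude direct responses to glutamate on the recorded cell's dendrites. These begin almost as soon as the light arrives.
4. Measure spontaneous EPSCs in baseline windows of equal length. Call a target connected when time-locked events recur across trials more often than that background predicts.
5. For each layer, divide the number of connected targets by the number tested.
6. Estimate each connection's strength from its mean response, including failures, after subtracting the expected spontaneous contribution. That contribution is rate × mean amplitude × window length.
7. Compare layers with attention to distance and depth in the slice, and account for targets sharing a recorded cell or animal.

Slicing cuts axons, so report the probabilities as lower bounds for the intact brain. Adding an inhibitory opsin would not repair that loss, and you have no need for one here.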